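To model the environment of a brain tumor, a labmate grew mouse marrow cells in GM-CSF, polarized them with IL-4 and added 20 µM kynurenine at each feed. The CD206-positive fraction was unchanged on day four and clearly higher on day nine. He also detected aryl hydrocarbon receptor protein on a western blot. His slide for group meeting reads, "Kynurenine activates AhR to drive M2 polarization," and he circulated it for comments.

The heading goes beyond the data. The blot establishes only that AhR is present, and a nine-day lag fits the time these macrophages need to make quinolinate from kynurenine. Quinolinate is the more likely driver.

The experiment that would settle this uses wild-type and kynureninase-knockout macrophages. Treat each with vehicle, 20 µM kynurenine or 20 µM quinolinate, then stain on days four, seven and ten. Measure quinolinate in cells and medium by mass spectrometry to establish that the knockout cuts production. UPF648, which inhibits the preceding enzyme, is an alternative if the mice are unavailable.

If conversion is required, quinolinate will act earlier in wild-type cells and will be the only treatment that works in knockouts. Follow that outcome with a T-cell suppression assay and tests of the proposed NMDA receptor/Foxo1/PPARγ route. Include receptor knockdown, because existing support comes chiefly from drugs and leaves room for AhR.

Should kynurenine remain active without quinolinate production, reconsider AhR or another metabolite. For now, the slide should say, "Prolonged kynurenine treatment increases CD206."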